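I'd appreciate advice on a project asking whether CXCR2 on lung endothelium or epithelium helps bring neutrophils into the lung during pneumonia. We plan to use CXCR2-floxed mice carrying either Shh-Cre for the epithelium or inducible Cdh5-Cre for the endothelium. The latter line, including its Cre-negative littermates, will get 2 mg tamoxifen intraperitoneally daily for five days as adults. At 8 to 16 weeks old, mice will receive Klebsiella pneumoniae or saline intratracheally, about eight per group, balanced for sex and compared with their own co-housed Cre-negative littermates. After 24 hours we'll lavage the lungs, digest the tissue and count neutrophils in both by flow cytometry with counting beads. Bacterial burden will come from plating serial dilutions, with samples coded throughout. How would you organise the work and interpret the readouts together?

My first question is whether either driver deletes CXCR2 in neutrophils, which would mimic a tissue requirement. Constitutive Cdh5-Cre reaches blood through embryonic haemogenic endothelium, but adult induction largely avoids this, and Shh-Cre is not a blood-lineage driver. Substantial deletion is therefore unlikely, and staining blood neutrophils for CXCR2 checks it cheaply.

Tamoxifen and its oil vehicle can alter inflammation, but your controls receive both, and a washout of two to three weeks should leave little effect. Digestion also releases neutrophils lodged in capillaries, so tissue counts include cells that never emigrated. That pool can be large, and intravenous anti-CD45 minutes before killing will distinguish it.

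The design is sound. Confirm deletion in sorted target cells, infect littermates together, and test the genotype-by-infection interaction within each line. Plate aliquots of lavage and tissue homogenate, reserving a consistent lobe for digestion.

Fewer lavage neutrophils with equal or higher bacterial burden would support a recruitment role for the targeted compartment. Accompanying vascular accumulation would suggest impaired endothelial crossing, whereas interstitial accumulation would suggest impaired epithelial crossing. Fewer neutrophils with fewer bacteria could simply reflect a weaker stimulus. Unchanged counts and burden would argue against a major role at 24 hours.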